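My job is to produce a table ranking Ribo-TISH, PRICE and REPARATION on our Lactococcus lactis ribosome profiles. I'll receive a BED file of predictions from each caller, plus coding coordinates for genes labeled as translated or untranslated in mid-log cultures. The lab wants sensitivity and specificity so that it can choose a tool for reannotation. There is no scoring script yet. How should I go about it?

Before counting anything, I have to decide when two unequal intervals are the same thing. Whenever methods make different kinds of error, that definition can decide the ranking, because a lenient one forgives some errors entirely. In particular, if it ignores extent, finding a sliver is worth as much as finding everything.

These callers do differ in that respect. Ribo-TISH and PRICE were developed on eukaryotes and often return short fragments within bacterial genes, while REPARATION generally returns full-length ORFs. Accepting any overlap could inflate Ribo-TISH's sensitivity around tenfold, and I might recommend a tool that would shorten most of the genes it annotated.

Matching stop codons sounds more rigorous, but an in-frame sliver runs to the same stop as its gene, so that wouldn't demonstrate recovery either.

I'll make the rule reciprocal: one prediction on the same strand must cover 70% of the gene, and the gene must cover 70% of it. In `bedtools intersect`, with the labels as `-a`, that's `-u -s -f 0.7 -r`, which also rejects overlong calls and counts each gene once. Sensitivity will be the fraction of translated genes matched, and specificity the fraction of untranslated genes left unmatched.

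The table will also have columns for 1% and 90%. A flat row suggests sound lengths. For any row that plunges, I'll view the genes matched only at 1% to see whether fragments or overlapping neighbors explain it. The ranking itself will rest on the 70% columns.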